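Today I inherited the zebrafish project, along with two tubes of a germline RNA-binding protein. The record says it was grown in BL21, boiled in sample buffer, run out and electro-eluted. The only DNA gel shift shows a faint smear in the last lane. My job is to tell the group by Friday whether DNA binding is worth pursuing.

I can't trust that faint smear yet. E. coli RNA could have survived the whole purification and be blocking the protein. I'll split one tube, predigest half with RNases A and T1, mock-treat half, and compare their DNA titrations. I need DNA-plus-RNase lanes too, or I might credit my protein with the enzyme's binding.

Before accepting another feeble result, I must see protein remaining in solution and RNA gone by both gel and absorbance. If either check fails, I'll try anion exchange, or urea washes and refolding on a column.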